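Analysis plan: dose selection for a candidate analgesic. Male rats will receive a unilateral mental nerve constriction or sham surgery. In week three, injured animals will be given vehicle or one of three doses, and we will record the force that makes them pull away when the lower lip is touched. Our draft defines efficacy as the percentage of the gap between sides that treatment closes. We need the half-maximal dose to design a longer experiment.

Define efficacy as recovery of the injured side toward its own baseline, measured in hand-fed rats with filaments spanning 1.6–40 g.

Allow about 12 days to teach the animals to stand and eat biscuit steadily from the tester's fingers, which presents the lip and keeps them from exploring the probe. Then record three baselines per side. Expect values around 16–32 g. A paw kit stopping at 15 g would truncate both normal readings and recovery, distorting the dose curve.

Before dosing, confirm that injured-side thresholds have dropped relative to baseline and shams. The opposite side can roughly double over three weeks while the operated side stays level. Closing that gap would say nothing reliable about analgesia. If there is no drop, we will not fit a dose curve.

Otherwise, we will calculate reversal as 100 × (postdose − predose)/(baseline − predose) and fit it against log dose, with vehicle as the control.

Support for the drift is slim, so we will track it in our own animals. Fasting and rewards will stay fixed, and we will record eating, because a drug that alters appetite could shift thresholds.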